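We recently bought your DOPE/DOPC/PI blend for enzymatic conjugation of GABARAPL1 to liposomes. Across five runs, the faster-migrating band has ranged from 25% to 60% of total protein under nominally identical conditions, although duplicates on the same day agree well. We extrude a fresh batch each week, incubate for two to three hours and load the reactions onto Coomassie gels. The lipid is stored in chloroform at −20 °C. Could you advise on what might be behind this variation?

The most likely cause is variation between your weekly liposome preparations, since same-day duplicates agree. In order, we would check the following:

- Liposome size and recovery may vary, especially with DOPE-rich films. Dry under vacuum for at least an hour, hydrate fully, freeze-thaw five times and extrude 21 times through 100 nm. Use them at a consistent age, ideally within two days, and check size by DLS and concentration by phosphate assay if available.
- The reaction may still be progressing at two to three hours. Fix the time and temperature, and stop it with sample buffer.
- Enzymes or ATP may be deteriorating. Use single-use aliquots and fresh reducing agent.
- The lipid stock may be evaporating or oxidising, particularly if conversion has drifted steadily. Storage at −20 °C is appropriate, but use glass with PTFE-lined caps under argon or nitrogen, and warm the vial to room temperature before opening.

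To distinguish these, prepare two liposome batches independently from your current stock and one from an unopened vial, then test them with one enzyme mix at 30, 60 and 120 minutes. Disagreement between the first two implicates preparation, while better conversion with the new vial implicates the stock. If all three agree, look at the enzymes and timing. Include a no-ATG3 lane too, since ATG7's soluble AMPylated intermediate can run with the lipidated form of LC3B, and GABARAPL1 may behave similarly. If that lane shows a fast band, pellet the liposomes and count only the fast pellet band as product.

If the stock looks responsible, please send us the lot number and gel images.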